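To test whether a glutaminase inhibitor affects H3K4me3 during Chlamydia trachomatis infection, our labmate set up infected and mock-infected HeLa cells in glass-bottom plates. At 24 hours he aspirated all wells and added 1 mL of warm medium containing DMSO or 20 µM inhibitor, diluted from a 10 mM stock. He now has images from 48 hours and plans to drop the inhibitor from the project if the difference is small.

Dropping the inhibitor on that basis could mistake a weakened phenotype for a weak compound. A medium change one day into infection removes part of the next day's hypermethylation without any drug. His DMSO control is legitimate, and a clear difference would still count, but he cannot tell how much signal he gave away.

The essential addition is a set of infected wells that nobody disturbs until fixation. He should also stop aspirating the dosed wells. Instead, he can take 100 µL from each, blend in 2 µL of stock or DMSO, pipette it back, and rock gently. A further set should get fresh medium alone, and every condition needs a mock-infected partner.

After masking inclusions, he should report nuclear intensities and the percentage of nuclei above twice the matching uninfected mean. The gap between undisturbed and refed wells estimates the lost signal. Direct addition is a reasoned precaution, so he should verify that DMSO wells resemble undisturbed ones. Finally, inclusion fluorescence will help show whether any inhibitor effect reflects poorer bacterial growth.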